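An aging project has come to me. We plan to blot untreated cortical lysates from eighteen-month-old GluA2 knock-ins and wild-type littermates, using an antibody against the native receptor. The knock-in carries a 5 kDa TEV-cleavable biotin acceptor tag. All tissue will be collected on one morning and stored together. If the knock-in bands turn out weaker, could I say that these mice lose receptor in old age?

Unequal decay in the freezer would be most people's concern, but the tissue will share its collection and storage. I'm more troubled that the thing being measured is built differently in the two groups. A fixed difference in detectability shows up whenever one looks, and invites an explanation from whatever else is being studied.

For me that would be age. Yet this tag can smear GluA2 and depress its signal with no receptor missing, through an unidentified mechanism. Weak bands alone would not establish a deficit, let alone a late one.

I'll prepare lysates free of SDS and cysteine-alkylating inhibitors, keep them unheated, and run both genotypes with and without complete TEV digestion. Abundance will come from the cleaved samples. A knock-in to wild-type ratio that returns to about one would mean a detection artifact. One that stays low would suggest real loss, which I could attribute to age only if young animals, cleaved likewise, lacked it.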